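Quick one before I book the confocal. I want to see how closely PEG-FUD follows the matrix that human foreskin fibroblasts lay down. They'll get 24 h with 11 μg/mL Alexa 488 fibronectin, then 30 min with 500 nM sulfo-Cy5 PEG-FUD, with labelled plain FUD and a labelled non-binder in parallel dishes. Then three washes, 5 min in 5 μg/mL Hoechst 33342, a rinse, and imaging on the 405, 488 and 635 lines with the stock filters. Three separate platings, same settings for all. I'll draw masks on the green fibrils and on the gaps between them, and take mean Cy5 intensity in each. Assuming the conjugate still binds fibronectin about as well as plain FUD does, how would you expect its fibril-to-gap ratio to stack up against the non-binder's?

You're defining fibrils with one dye and measuring another in the same pixels, and after 24 h those fibrils will be bright. Any Alexa 488 signal leaking into the Cy5 channel would land exactly where it would look like binding. For that to matter, though, Alexa 488 would have to put appreciable light through the far-red filter. Its emission peaks near 520 nm and is tiny beyond 650 nm, where you collect Cy5, and the 635 line essentially doesn't excite it. Hoechst is further away still and sits in the nuclei. Your non-binder dishes also have the same green fibrils imaged at the same settings, so any trace of leakage would be shared and couldn't create a difference between the probes. The stock filters are fine for this combination.

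I'd expect PEG-FUD's fibril-to-gap ratio to be clearly higher than the non-binder's. FUD binds the N-terminal region of fibronectin with an affinity in roughly the low to tens of nanomolar range, so with comparable binding, 500 nM for 30 min should load the accessible sites well. The washes will remove most free peptide and leave a Cy5 pattern that follows the green network, much as in the plain FUD dishes. The non-binder should mostly wash away, leaving a dim, fairly even signal and a ratio near 1.

As a rough guess, both binders will come out severalfold brighter on fibrils than in gaps. The exact figure depends on matrix density and background, since the gaps will contain some fine fibronectin below your mask threshold. Across the three platings, you should see PEG-FUD close to plain FUD, with both well above the non-binder. Go ahead and book the confocal.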